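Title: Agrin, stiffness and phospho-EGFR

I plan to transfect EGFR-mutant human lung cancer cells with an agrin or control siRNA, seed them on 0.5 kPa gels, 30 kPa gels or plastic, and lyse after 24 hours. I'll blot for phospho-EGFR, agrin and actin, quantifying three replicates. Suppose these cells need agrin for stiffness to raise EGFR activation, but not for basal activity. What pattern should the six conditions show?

The supposition divides phospho-EGFR into a basal component, sustained here largely by the mutant receptor, and a stiffness-induced increment that requires agrin. Knockdown should remove the increment and spare the baseline, provided the materials do not create or conceal that pattern.

The siRNA could silence other genes or stress the cells. Transfection stress is largely shared with the control siRNA, and general toxicity would tend to shift phospho-EGFR on the soft gel too. To imitate the predicted result, an off-target effect would have to remove the stiffness response selectively. That is possible, and a second sequence or agrin rescue would address it, but nothing here makes it likely enough to alter the prediction.

The surfaces also differ in more than stiffness. Plastic adsorbs serum and matrix proteins differently from a coated gel, so its signal need not fall exactly on a stiffness curve. The two gels, given the same coating, provide the clean comparison. Likewise, stiffness reorganizes actin, but a denaturing blot of whole-cell lysate measures total actin, which should change much less than its polymerization. Comparing the two siRNAs on each surface largely removes that concern.

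With control siRNA, phospho-EGFR should therefore be lowest but clearly detectable at 0.5 kPa, higher at 30 kPa, and similarly high or somewhat higher on plastic. With agrin siRNA, the 0.5 kPa signal should match the soft control, while the 30 kPa and plastic signals should fall to about that same baseline. Incomplete knockdown would leave a small residual rise. Agrin should be depleted in all three knockdown lanes and may rise with stiffness in controls, although the hypothesis does not require this, and actin should be roughly even. The signature is an interaction: knockdown has little effect on the soft gel and a clear effect on both stiff surfaces.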